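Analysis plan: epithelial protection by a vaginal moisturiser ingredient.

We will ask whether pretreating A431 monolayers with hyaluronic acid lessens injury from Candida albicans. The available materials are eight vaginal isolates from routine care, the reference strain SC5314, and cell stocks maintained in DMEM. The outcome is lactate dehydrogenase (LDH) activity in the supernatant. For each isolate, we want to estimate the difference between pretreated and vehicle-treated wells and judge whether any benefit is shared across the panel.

A quick experiment in serum-free DMEM could wrongly suggest that any protection is confined to SC5314. Most vaginal isolates barely filament in that medium, and without hyphae and their candidalysin there may be no injury to prevent. The highly filamentous reference would still cause damage, making the plate look valid. All infections will therefore take place in RPMI-1640 lacking serum and phenol red.

**Preparation.** We will plate 5 × 10⁴ cells per well in 96-well format, grow them to confluence in RPMI with 10% serum, and remove serum overnight. After pretreatment, wells will receive 100 µL of fresh infection medium and 100 µL of yeast in that medium, at a yeast-to-cell ratio of 1:100 (500 yeasts for 5 × 10⁴ cells). Plates will spend 24 hours at 37°C under 5% CO₂ before gentle centrifugation and supernatant sampling.

**Acceptance.** A preliminary run must show healthy uninfected monolayers, visible hyphae, and repeatable release above background for several vehicle-treated clinical isolates. A response from the reference alone will prompt a review of conditions. Serum will not be used as a remedy, because it raises background LDH and induces hyphal clumping. Nor will IL-8 replace a failed readout, since it too depends on candidalysin.

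**Calculation.** Within each plate, relative damage will equal 100 × (isolate − uninfected)/(reference − uninfected). The numerator will use wells from the same treatment arm, and the denominator will use vehicle wells. Protection will be the vehicle score minus the pretreated score, summarised across independent experiments. Replication must allow for small signals, as untreated isolates may reach only a tenth to a third of the reference.

**Limitations.** Support for these conditions is confined to a modest range of vaginal isolates on A431 cells, and the inoculum has not been optimised. The preliminary run will include DMEM wells to check the medium effect in our own panel.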